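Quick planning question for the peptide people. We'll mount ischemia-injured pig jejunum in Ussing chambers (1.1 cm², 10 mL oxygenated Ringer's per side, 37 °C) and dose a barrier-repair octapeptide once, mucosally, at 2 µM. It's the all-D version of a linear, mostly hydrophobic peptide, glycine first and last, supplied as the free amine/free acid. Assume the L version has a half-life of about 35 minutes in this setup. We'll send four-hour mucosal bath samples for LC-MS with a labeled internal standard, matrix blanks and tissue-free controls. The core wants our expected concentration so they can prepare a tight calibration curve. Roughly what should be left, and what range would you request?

Four hours is nearly seven half-lives for the L peptide, which would leave about 1% of the dose, or 17 nM. The tempting estimate for the D version is close to the full 2 µM, but I need to consider where that protection comes from. Peptidases recognize L geometry around the bond they cut, and inverting those centers spoils the fit. Glycine has no stereocenter, so the first and last residues here are identical in both versions, and neither end is capped.

That matters against jejunum, whose brush border is rich in exopeptidases. Aminopeptidase N still sees an ordinary glycine with a free amine. If the second residue is a D amino acid, cleavage should be slowed considerably. If it is another glycine, the first bond is entirely unchanged, and protection depends on more distant residues. Similar reasoning applies at the carboxyl end. Removing just one glycine takes the molecule out of the parent mass channel, even if the D core survives indefinitely. Ischemic injury could reduce brush border activity, but it also releases enzymes into the bath, so I can't count on it to spare the peptide.

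How much does this uncertainty matter? A tenfold slowing leaves about 1.2 µM, a threefold slowing about 400 nM, and a twofold slowing about 190 nM. Substantial protection could therefore still put every sample below a curve drawn tightly around the dose.

Other losses concern me less. Even at a generous permeability of 10⁻⁵ cm/s, 1.1 cm² clears only about 0.16 mL of the 10 mL in four hours. Adsorption to the chamber is plausible for a hydrophobic peptide, but the tissue-free controls will reveal it, and the labeled standard handles ion suppression.

I would tell the core to expect more than 17 nM, plausibly several hundred nanomolar up to nearly the full dose, and that the all-D label cannot justify a tighter prediction. I'd request about 10 nM to 2.5 µM, which covers everything from no protection to complete stability.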